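A bead assay is meant to reveal what makes a stalled kinase let go of its substrate. You wash the pair, then add ATP and candidate regulators. But washing probably empties the enzyme of ADP, whose departure the regulators would control, so they seem redundant. Notice that big partners can stay put while a small, decisive one goes down the sink.

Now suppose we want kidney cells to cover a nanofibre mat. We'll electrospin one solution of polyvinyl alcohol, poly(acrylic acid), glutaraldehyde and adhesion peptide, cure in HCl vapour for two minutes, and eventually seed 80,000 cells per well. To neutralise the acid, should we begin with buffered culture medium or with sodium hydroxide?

Here too we're rinsing a large structure that houses a small, loosely held molecule, and fresh liquid keeps drawing such molecules out. For the proteins, read fibres; for ADP, read peptide. Begin with medium and you get a handsome mat with no adhesion advantage, and you conclude that the peptide is useless.

The enzymologist puts ADP back. We can keep our peptide from leaving, thanks to a fact you simply have to learn, since its mechanism is unknown: strong base retains it, provided base comes first. So choose the hydroxide. Take the dry, cured mat directly into 1 M NaOH, allow 12 hours at room temperature, and only then wash with medium until its pH stays normal.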